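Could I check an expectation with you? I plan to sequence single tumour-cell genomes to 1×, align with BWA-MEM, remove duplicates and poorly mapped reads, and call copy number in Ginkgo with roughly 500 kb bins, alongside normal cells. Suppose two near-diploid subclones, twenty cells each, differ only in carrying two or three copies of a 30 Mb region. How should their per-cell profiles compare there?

I'll start with how much information each cell supplies. At 1×, I expect roughly twenty to thirty million reads across about six thousand bins, so even after heavy filtering there should be around a thousand or more per bin. A 30 Mb region spans about sixty bins, and a third copy raises their expected counts by 50%.

My first concern is uneven whole-genome amplification, which will matter more than the few percent of counting noise. Yet even with 30% scatter per bin, the mean of sixty bins would be uncertain by only roughly 4%, or somewhat more if neighbouring bins are correlated. Hiding a 50% step would take a badly amplified library, which would look noisy across the genome. GC correction and the normal cells help deal with reproducible bias.

I also wonder about scaling, since Ginkgo infers integer copy number from relative depth. The extra 30 Mb adds only about 0.5% to a diploid genome, so normalization barely shifts the baseline. An occasional cell could be fitted at the wrong ploidy, but it would retain the relative step.

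So I expect the subclones to separate clearly, cell by cell. Cells of one should sit at copy number two across the region, while cells of the other should show a continuous segment of about sixty bins at roughly 1.5 times the diploid depth (a log2 ratio near 0.58), called as three. Boundaries should agree within a bin or a few, and the profiles should otherwise match, apart from occasional small noisy calls.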